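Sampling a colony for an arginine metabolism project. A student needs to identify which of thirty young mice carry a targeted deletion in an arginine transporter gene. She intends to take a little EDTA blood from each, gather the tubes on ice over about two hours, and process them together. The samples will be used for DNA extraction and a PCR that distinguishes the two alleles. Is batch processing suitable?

A genotype result arises from amplifying DNA in the blood's white cells, and the alleles present do not change during a short stay on ice. Such a wait is a concern when mouse plasma arginine or ornithine is being measured, because some samples held for about two hours give very low arginine and high ornithine. Here the only readout is a PCR product, which does not depend on either concentration. The student should keep the tubes on ice, extract them as one batch, and run the PCR with her usual controls.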